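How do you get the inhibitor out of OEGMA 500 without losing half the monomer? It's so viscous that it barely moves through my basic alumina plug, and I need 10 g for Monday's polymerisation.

Dilute it first. Dissolve about 13 g in 30 to 40 mL of dichloromethane and it should run through easily, leaving you comfortably over 10 g.

- Pack about 15 to 20 g of basic alumina as a short, wide bed in a fritted funnel, since excess alumina holds on to monomer.
- Wet it with dichloromethane and push the solution through with gentle pressure.
- Rinse with two or three 20 mL portions, which recovers most of what you have been losing.
- Evaporate in a tared flask at 25 to 30 °C, shielded from light, then finish briefly under high vacuum. Avoid prolonged pumping, because uninhibited monomer can gel without oxygen.
- Check by NMR for residual solvent and correct your mass accordingly.

Ideally, do this on Monday morning. Otherwise, store it at −20 °C in the dark with air in the headspace, and let it warm before opening. Check that a drop dissolves cleanly before use.

If you are polymerising in toluene, anisole or dioxane, you can run the plug in that solvent and use the eluate directly, measuring its concentration by NMR with an internal standard. For conventional free radical polymerisation, and often RAFT, you can also leave the inhibitor in, degas thoroughly and accept a possible induction period, provided you aren't measuring kinetics.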